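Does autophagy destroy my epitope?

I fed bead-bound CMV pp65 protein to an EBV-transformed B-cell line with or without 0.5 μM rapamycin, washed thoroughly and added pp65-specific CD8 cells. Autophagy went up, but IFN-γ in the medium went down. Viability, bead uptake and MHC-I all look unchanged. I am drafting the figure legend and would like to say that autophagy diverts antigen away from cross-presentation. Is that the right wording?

Comparing drug with vehicle on beads alone is usual, but it confuses processing with general suppression. Expect a drop: washed, rapamycin-treated cells can elicit less IFN-γ even with minimal peptide, which skips processing, while passing all your checks. Evidence for this is slim, so test your own line.

Repeat with beads and peptide side by side at similar, subsaturating responses. For each repeat, subtract the peptide's log drug/vehicle ratio from the beads' log ratio, then test against zero. Equal proportional falls suggest general suppression. Invoke processing only for a difference that uptake cannot account for.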